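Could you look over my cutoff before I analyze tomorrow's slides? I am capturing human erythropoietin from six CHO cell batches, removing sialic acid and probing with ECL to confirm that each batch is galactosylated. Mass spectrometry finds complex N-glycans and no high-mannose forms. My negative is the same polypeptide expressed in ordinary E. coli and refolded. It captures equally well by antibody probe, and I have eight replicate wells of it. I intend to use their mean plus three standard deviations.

Go ahead with that cutoff. The control to distrust would be a yeast-made, high-mannose glycoform, which can bind ECL, GSL-1 and EEL and sometimes outshine galactosylated protein, hiding real positives. Evidence for that is limited and mixed between labs. Your control comes from ordinary E. coli, so it carries no glycans, and your batches show no high-mannose forms either. Make the routine check that the control wells sit near buffer-only spots, calculate their mean plus three standard deviations, and score the batches against it at inputs where signal still rises.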